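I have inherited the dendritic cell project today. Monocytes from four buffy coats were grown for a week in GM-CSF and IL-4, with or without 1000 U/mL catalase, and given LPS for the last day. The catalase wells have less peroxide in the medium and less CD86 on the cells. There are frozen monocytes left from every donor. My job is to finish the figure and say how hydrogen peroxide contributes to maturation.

My first thought is that the cells are short of peroxide, but I only have a measurement of the medium. Over a week they can adapt, apparently by making more oxidant, so their internal signal may rise by half or more while medium peroxide drops by a third. I could write this up backwards.

I need both readings from the same wells, using Amplex UltraRed with peroxidase for supernatant and CellROX for cells. For each donor, I will subtract each arm's unstained median from its stained median, then divide catalase by control. Brighter cells will not mean that the enzyme failed.

The deciding experiment crosses both arms with vehicle, the NADPH oxidase inhibitor DPI, or the mitochondrial antioxidant MitoQ. I will titrate around 10 µM DPI and 20 nM MitoQ for dimmer but viable cells. If CD86 recovers, increased intracellular oxidants are implicated. If the compounds copy or deepen catalase's effect, oxidant loss fits better.

The evidence for this adaptation is thin, so my caption waits for these results. Even then, I cannot name the oxidant or its source.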